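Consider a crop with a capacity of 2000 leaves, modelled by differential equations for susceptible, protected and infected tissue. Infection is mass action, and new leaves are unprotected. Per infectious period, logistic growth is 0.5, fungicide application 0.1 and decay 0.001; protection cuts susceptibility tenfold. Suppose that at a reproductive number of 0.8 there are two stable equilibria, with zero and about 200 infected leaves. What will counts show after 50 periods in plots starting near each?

If your prediction failed despite correct equilibria and eigenvalues, the likeliest reason would be that whole leaves are infected and removed at random, which can carry a plot across the boundary between states.

For the infected state, that looks unlikely. Fluctuations around 200 should be a few tens of leaves, while I roughly estimate the unstable equilibrium at about ten. There is also a restoring force, because removed leaves are replaced by unprotected growth that sustains infection. Extinction is inevitable eventually in a finite crop, but should take far longer than 50 periods.

The lower boundary is closer. However, each infection there produces only 0.8 others, so one introduction gives about five cases in total on average. Takeoff requires a lucky chain lasting long enough to build up unprotected foliage. That should be rare from one or two leaves, but appreciable from five to ten.

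You should therefore see two distinct groups after 50 periods. Plots starting near the endemic equilibrium, including its susceptible and protected counts, will fluctuate around 200 infected leaves. Plots starting almost fully protected with one or two infections will nearly all be at zero, with only an occasional takeoff.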